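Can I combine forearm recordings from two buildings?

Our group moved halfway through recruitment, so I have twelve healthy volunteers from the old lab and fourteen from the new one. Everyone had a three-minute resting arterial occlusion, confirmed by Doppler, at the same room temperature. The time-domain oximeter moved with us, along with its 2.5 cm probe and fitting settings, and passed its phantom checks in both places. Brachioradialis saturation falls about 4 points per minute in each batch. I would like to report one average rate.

Splitting the results or applying a conversion because there were two laboratories would sacrifice precision to fix an instrument difference you do not have.

Pooling becomes hazardous when laboratories use different oximeters, probe spacings or algorithms. Reported saturation depends on the tissue sampled and how the signal is processed, so devices with similar resting readings can give slopes that differ more than twofold. In that case you would need paired recordings to examine agreement throughout the occlusion. Your instrument, probe and settings travelled together, and the muscle and protocol stayed fixed.

Go ahead and combine them. Fit saturation against time over each person's first minute of occlusion, then report the mean, standard deviation and confidence interval for all 26 slopes. Use the median and interquartile range if the distribution is skewed. State the device, separation and muscle, plus fat thickness if recorded, so readers know where your figure applies. About 4 points per minute is unremarkable for this arrangement, and Doppler has already confirmed that the cuff worked.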